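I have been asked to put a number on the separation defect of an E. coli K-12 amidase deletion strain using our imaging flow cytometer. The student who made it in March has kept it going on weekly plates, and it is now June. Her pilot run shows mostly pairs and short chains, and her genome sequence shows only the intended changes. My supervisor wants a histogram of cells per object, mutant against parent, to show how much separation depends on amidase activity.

Most people would restreak her plate, run triplicates and trust the clean genome. But that plate is about a dozen transfers old. An amidase mutant can shed much of its chaining and slow growth in about five, with no suppressor showing up in sequence. The evidence is qualitative and from one other species, so I need to check ours directly.

I'll ask whether she froze the original colonies. Otherwise I'll rebuild, freezing several independent isolates immediately, tiny and sticky ones included, and noting their growth and texture. Counting construction steps, I'll carry them and the parent through as many transfers as hers had, freezing along the way. Then I'll revive early and late stocks together on plates with minimal regrowth.

The longest chains matter most, since short ones may appear in both. Our strainer and singlet gate would discard precisely those, so I'll also count chains and clumps in gentle wet mounts.

I'll sequence both ends of the series and complement, though neither establishes original severity. If the histograms differ, my supervisor gets both with passage numbers, the earliest being our best estimate.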